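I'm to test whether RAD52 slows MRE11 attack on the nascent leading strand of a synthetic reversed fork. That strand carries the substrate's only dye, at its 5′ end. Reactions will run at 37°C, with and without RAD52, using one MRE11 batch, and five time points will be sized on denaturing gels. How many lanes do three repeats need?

Variation between nuclease preparations is the obvious worry, but one batch covers everything.

More interesting is that I'm calling a duplex protected because its label stays full length. That can mislead when either partner can supply the signal. In cellular fibre assays, both strands of the reversed arm are labelled, so one can be eaten while the other keeps the tract looking whole, until S1 nuclease removes it.

Could a survivor cover for my strand? It would need a label of its own, and it has none. The gel also separates the strands, so any trimming of mine depletes the full-length band. An S1 series would add nothing.

I'll run the ordinary time course: two conditions, five times and three repeats make 30 lanes, plus the usual markers and no-enzyme controls.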